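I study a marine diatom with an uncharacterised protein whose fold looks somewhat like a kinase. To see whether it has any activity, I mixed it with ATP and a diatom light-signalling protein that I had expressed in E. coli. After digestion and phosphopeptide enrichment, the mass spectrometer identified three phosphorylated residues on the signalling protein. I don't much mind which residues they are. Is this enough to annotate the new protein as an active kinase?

People usually take any phosphosite as proof of activity, but a substrate grown in E. coli can supply sites by itself, and erratically enough to slip past a single control. Compare three or more reactions containing your candidate with as many containing just the same substrate batch and ATP. Keep every step through enrichment and MS identical, and require phosphopeptide peak areas to rise repeatably beyond control variation. Reports of background are mixed, so test yours this way. If the signal rises, use an inactive mutant preparation to check for contaminating activity before annotating.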